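Turn a wheat leaf over in a reflectance clip and it can seem to gain water. The index compares infrared wavelengths that probably respond to the leaf's structure or composition too. Which face is measured can matter more than whether the plant was irrigated.

In brain imaging, smoothing that stops at anatomical borders can outscore ordinary smoothing of the same width. It also averages fewer image points, which is enough to win if the score punishes blurring. In both examples, an apparently uniform procedure lets an unintended difference into the result.

Exercise.

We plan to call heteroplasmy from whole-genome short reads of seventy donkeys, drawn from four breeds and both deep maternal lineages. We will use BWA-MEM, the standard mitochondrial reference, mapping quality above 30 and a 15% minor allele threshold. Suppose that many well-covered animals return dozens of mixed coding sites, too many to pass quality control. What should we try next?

Solution. The procedure is uniform, but its subjects are not equally similar to the standard. When that sort of background difference contributes to a score, high values gather in one group and look like a fault in its members. Maternal lineage corresponds to leaf face or smoothing method, and distance from the reference to structure or amount of averaging. Expect the failures to cluster in the non-reference lineage. Dropping them would strip out much of that lineage's diversity.

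Try changing the reference, since one from another deep lineage inflates apparent heteroplasmy regardless of good depth and these filters. With leaves you can keep to one face, but here both lineages are wanted, so each needs its own standard. Place all seventy animals on a coding-region tree, choose a complete sequence near each lineage's root, and map everyone to each with unchanged settings. Counts inflated by mismatch should fall on the matching reference. Using those matched counts, exclude only animals above the upper quartile plus 1.5 interquartile ranges, and report heteroplasmy before and after exclusion.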